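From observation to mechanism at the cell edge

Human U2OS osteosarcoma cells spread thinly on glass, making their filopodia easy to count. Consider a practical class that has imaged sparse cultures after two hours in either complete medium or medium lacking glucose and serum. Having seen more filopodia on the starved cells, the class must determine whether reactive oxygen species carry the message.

An antioxidant can strengthen an oxidant signal. Propyl gallate (20 µM) amplifies this starvation response, apparently by imitating superoxide dismutase and generating additional extracellular H₂O₂. Expecting inhibition thus invites a false negative.

The sound test is to remove H₂O₂ with 60 µg/mL catalase during starvation. In parallel, expose fed cultures to 0.2 mM H₂O₂ for two hours, and starve gallate-treated cultures with and without catalase. If peroxide is the messenger, adding it induces filopodia, while catalase curbs induction and eliminates the amplification. Support for the mechanism is indirect, so verify each prediction.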